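**Keep water-soluble inhaled antimicrobials out of a shared DMSO vehicle**

In mice with acute bacterial pneumonia, water-soluble silver compounds nebulized in 10% DMSO give less survival benefit as the dose rises. Expect a high dose to improve survival over sham by roughly 70 percentage points in water, but by about 20 points or not at all in DMSO. In water, benefit holds or rises with dose. Putting every candidate in DMSO for consistency can therefore lead you to misrank compounds or reject an effective dose. Your best bet is to keep soluble compounds in water.

The likely reason is an interaction between DMSO and dose, which a DMSO sham cannot cancel. The water and DMSO expectations come from separate runs rather than a like-for-like comparison, so differences between animal cohorts and inocula could explain part of the gap.

Set up your comparison as follows.

1. Dissolve soluble compounds in sterile water at every dose. Water is workable, though not proven better side by side, and at low doses either vehicle can come out ahead.
2. Run a concurrent infected sham for each vehicle. If a drug-free vehicle needs tonicity for nebulization, add dilute phosphate buffer (1 mM Na2HPO4, 0.2 mM KH2PO4).
3. Calculate each benefit as treated survival minus survival of the matching sham.
4. For compounds that need DMSO, include low and high doses to see whether benefit falls. First try dissolving them in DMSO and diluting with water to the lowest common percentage that keeps their top doses dissolved.
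5. If benefit falls with dose, check toxicity in airway cells, then try a DMSO-free formulation, such as nanoparticles, before abandoning the compound.

If you need a shared vehicle or a ranking across vehicles, first run a soluble compound at low and high doses in water and in your DMSO vehicle, each with its own sham, using one cohort and one inoculum. At each dose, calculate benefit in DMSO minus benefit in water, and treat the vehicles as comparable only if both confidence intervals exclude a gap large enough to change your decision.

The pattern is known to hold for two silver carbene complexes, SCC1 and SCC22, at 25 to 100 µmol per 5 mL nebulizer load, in male C57BL/6J mice infected with *Pseudomonas aeruginosa* PA M57-15. Check before assuming that DMSO is neutral with other drug classes, models, routes or concentrations. A common vehicle remains reasonable once you have excluded a meaningful interaction.

By default, nebulize soluble compounds in water, reserve DMSO for those that need it, give each vehicle its own sham, and rank compounds only within a vehicle.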